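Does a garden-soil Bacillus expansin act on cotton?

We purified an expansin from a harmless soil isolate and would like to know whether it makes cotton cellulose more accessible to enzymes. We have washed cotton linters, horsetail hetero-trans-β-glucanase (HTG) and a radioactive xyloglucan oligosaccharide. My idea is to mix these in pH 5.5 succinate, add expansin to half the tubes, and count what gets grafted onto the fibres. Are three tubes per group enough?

**Best answer:** Triplicates are reasonable, but your buffer matters more. Although HTG works fastest at pH 5.5, the boost from the bacterial expansin EXLX1 nearly vanishes there. It is strongest at 4.5 and moderate at 6 to 6.8. Nobody knows why, and evidence covers only that protein pair, so map the response for yours.

Set up tubes with and without expansin at pH 4.5, 5.5, 6 and 6.8, checking the pH of the complete mixture. Include blanks containing inactivated HTG. Incubate for 24 hours at 22°C, stop with formic acid, wash out unattached label and count. At each pH, calculate (expansin − blank)/(buffer − blank). Work wherever this is reproducibly highest and counts comfortably exceed background, even if total incorporation is greater elsewhere.

Put bovine serum albumin in all tubes at 0.33 mg/ml. It seems to stop HTG becoming stuck on cellulose, a benefit that any added protein might otherwise supply. A true expansin effect should withstand still more albumin, grow with dose and vanish when soluble xyloglucan replaces the cotton.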